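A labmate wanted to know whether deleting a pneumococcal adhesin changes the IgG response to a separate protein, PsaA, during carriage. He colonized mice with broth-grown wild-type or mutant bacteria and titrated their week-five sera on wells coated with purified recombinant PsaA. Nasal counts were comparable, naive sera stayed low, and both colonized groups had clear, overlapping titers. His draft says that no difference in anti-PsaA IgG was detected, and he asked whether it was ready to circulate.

He should circulate the draft with that conclusion, adding the estimated group difference and its confidence interval.

Similar titers after carriage deserve a second look when the wells contain whole-cell lysate from broth culture. Bacteria in the nose grow as biofilms, and broth cells may contain too little of the relevant antigens to reveal a difference. In that situation, the sera should be retested on biofilm and broth lysates together. His wells, however, contain a fixed amount of purified PsaA, the one protein he is asking about. Its abundance on the plate does not depend on how pneumococci were grown. Growing the inoculum in broth does not alter that, and a lysate would only mix in antibodies to other targets.

The ordinary analysis is sufficient. He should derive titers from unsaturated dilutions, compare log titers with each mouse as one observation, and present the ratio of geometric means. The nasal counts and naive controls belong beside that result. His wording rightly confines the claim to PsaA, so no additional coating is needed.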